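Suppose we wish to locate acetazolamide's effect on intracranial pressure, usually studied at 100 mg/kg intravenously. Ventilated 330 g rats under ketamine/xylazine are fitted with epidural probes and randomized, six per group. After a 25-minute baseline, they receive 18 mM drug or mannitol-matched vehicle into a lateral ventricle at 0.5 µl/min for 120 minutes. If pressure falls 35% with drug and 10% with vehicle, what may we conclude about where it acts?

Acetazolamide inhibits carbonic anhydrase, which supports cerebrospinal fluid secretion by the choroid plexus but is also abundant in kidneys and red cells. Ventricular fluid drains into blood, so could escaped drug lower pressure by changing blood gases or blood pressure?

The infusion delivers 60 µl of 18 mM solution, or 1.08 µmol. At 222 g/mol, that is 0.24 mg, about 0.7 mg/kg. Even complete escape would supply less than 1% of the usual intravenous dose, spread over two hours. Much would bind in red cells, whose enzyme is in great excess, and ventilation is controlled. Systemic effects should be far too small to explain this fall. In the ventricle, dilution by a few microlitres of fresh fluid per minute leaves roughly millimolar drug, ample for inhibition.

The vehicle group accounts for anaesthesia, infused volume and osmolarity. We may conclude that the additional fall of 25 percentage points reflects action within the brain, most plausibly reduced secretion by the choroid plexus, although pressure alone does not identify the tissue.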